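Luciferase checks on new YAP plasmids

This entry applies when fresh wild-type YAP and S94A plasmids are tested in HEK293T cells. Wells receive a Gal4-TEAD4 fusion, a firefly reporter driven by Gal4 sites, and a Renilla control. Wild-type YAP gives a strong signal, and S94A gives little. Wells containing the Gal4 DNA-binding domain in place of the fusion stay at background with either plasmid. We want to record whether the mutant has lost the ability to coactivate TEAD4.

Use the standard mutant comparison. S94A misleads when a readout, such as endogenous IL6 or sphere growth, could run through SRF, whose association with YAP it also weakens. Those questions need TEAD depletion with wild-type YAP. Here YAP activates the reporter only when TEAD4 is tethered to it, so the partner is already established.

1. Transfect replicate wells with equal amounts of vector, wild-type or S94A plasmid. Keep total DNA constant, because it affects uptake.
2. Divide firefly by Renilla for each well to correct for transfection efficiency. Check the raw Renilla readings, since large shifts distort this correction.
3. Divide each normalized value by the vector mean to obtain fold activation, which allows comparison between plates.
4. Blot for YAP, because a poorly expressed construct would also give little light.
5. Repeat on separate days to rule out a failed transfection.
6. If S94A is well expressed and remains near vector, record it as defective in TEAD4 coactivation. That is what this reporter measures, so no knockdown is needed.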